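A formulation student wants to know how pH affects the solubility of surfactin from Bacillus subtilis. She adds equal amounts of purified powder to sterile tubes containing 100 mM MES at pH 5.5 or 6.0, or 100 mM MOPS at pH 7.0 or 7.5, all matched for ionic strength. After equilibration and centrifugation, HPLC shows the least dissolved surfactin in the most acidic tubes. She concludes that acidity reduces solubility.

Which detail matters most here?

The surfactin was added as purified powder, so nothing in these tubes is producing it.

When would MES be a concern?

In growing B. subtilis cultures, 100 mM MES can suppress lipopeptide production and make low pH seem unfavorable. That calls for MOPS alone, but the problem requires living cells.

How should she proceed?

She should keep her buffers, which are sensibly chosen by pKa, and plot dissolved concentration against measured pH. Her interpretation is reasonable because protonation makes surfactin less soluble in water.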